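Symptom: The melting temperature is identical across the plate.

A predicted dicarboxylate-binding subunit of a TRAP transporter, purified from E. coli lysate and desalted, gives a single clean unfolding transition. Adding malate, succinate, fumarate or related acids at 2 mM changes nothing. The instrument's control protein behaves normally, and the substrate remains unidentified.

Rejecting these acids now could discard the true substrate, because the protein may have carried it along from the cells. Do not count on excess compound to reveal binding, whatever equilibrium calculations suggest. Emptying the site can turn an absent shift into one near 10 °C.

Dialyse through about four fresh buffer changes with brisk stirring, since rebinding can defeat a single exchange. Then rerun the identical plate with 20–40 µM protein before trying new compounds. The frequency of this fault is unknown, but a lowered control melting temperature supports the diagnosis.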